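Anyone who reads CD4 staining in rat spleen as a T-cell count will get too high a number. Mouse panels treat B cells as CD4-negative, but most B cells in the rat spleen's marginal zone carry the protein. A label that separates populations in one setting may unite them in another.

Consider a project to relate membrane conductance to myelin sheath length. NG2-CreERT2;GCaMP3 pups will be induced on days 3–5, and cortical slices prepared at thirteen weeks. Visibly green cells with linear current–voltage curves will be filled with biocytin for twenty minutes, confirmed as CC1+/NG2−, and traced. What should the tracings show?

The design relies on a signature to deliver one kind of cell, and a signature collects all its bearers. As CD4 spans T and B cells, this profile spans myelinating and premyelinating oligodendrocytes. Ordinary branches could therefore be measured as stunted sheaths.

Which stage dominates depends on a peculiarity of the reporter. GCaMP3 weakens as oligodendrocytes mature, probably hiding most myelinating cells from the operator. Expect mainly ramified, differentiating cells without sheaths, despite the animals' age. Stain for myelin basic protein and inspect confocal planes about 0.3 µm apart, since projections can superimpose neighbouring myelin on a branch. Measure only stained sheaths that are continuous with the fill.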